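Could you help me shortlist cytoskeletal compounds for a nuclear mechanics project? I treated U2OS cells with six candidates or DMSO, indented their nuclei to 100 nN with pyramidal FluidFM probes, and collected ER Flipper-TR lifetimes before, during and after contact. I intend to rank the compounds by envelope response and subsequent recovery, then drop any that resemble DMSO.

Keep all six for now, because both scores could mislead you. Pyramids load the ER broadly and can mask the effects of actin disruption. Their exit also appears to add stress, pushing envelope and ER lifetimes higher just when your score assumes relaxation.

1. Reanalyze the envelope, ER and contact site individually. Use the long component of a biexponential reconvolution, fixing the short one within each image.
2. For each cell, subtract baseline from the indented value. Separately, subtract the final contact value from the first retracted value. Never convert a positive second difference into a recovery rate.
3. Check that difference against untouched cells and time-matched cells that remain indented.
4. Repeat the compounds and DMSO with sharpened cylinders of comparable stiffness, using a 1 µm aperture and 50° bevel. These act more locally and avoid the exit rise. Approach at 1 µm/s and standardize the hold and retraction.
5. Build your shortlist from the cylinder responses relative to DMSO.

Support for this shape effect is thin, so start with a known actin disruptor to confirm that your setup detects it.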